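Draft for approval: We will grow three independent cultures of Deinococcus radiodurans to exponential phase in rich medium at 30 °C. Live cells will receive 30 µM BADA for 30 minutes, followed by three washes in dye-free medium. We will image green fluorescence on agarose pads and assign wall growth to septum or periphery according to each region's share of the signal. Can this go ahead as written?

Comments: Background from free dye should be no trouble after three washes. The weakness is that a lack of signal will be scored as a lack of growth. A tracer records only the places that incorporate it, and these may be just some of the places under construction.

This organism is such a case. For reasons not established, a half-hour BADA pulse marks the outer wall while the growing septa stay essentially unlabeled. The draft would therefore report almost purely peripheral growth, when both regions expand. Make the septa visible with a counterstain, and measure how the labeled and unlabeled stretches lengthen:

1. After 15 minutes in BADA, add 15 µM Nile Red for another 15 minutes, then wash.
2. Image an aliquot at once, confirming green outlines and red-only septa in separate channels.
3. Incubate the rest for one measured doubling, about 130 minutes, and image again. The culture must double normally and the BADA must stay in place.
4. At each time, select 40–50 newly separated, symmetric pairs. Measure one cell's green wall and red-only septum initially, then the corresponding stretches around the outside of a daughter pair, omitting its new septum.
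5. Compare each length between times with a Mann–Whitney test.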